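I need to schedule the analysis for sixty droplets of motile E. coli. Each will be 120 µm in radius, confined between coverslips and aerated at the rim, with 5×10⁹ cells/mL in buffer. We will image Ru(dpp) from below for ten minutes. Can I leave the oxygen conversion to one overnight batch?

A batch script attributes every intensity change to oxygen, so any shifting obstruction would become false data. Brain imagers face this when changing blood absorption passes for neural activity. My equivalent would be anoxic cells sinking onto the glass, dimming the dye and imitating oxygen.

But that needs the centre to run out. Penetration in buffer is about 300 µm at 8×10¹⁰ cells/mL and varies inversely with the square root of density. Mine is sixteen times lower, giving 1.2 mm, ten times the radius. The cells will keep swimming and stay mixed.

One batch will do. I'll subtract background, normalise to the air-saturated signal and apply the usual calibration to each entire droplet.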